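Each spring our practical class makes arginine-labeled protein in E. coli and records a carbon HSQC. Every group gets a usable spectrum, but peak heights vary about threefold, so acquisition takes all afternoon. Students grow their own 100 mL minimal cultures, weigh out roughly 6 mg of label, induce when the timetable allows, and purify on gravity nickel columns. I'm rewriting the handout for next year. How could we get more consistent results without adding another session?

I'd raise the label to 100 mg/L and dispense it from a stock, start everyone from one culture, and match protein concentrations before NMR. The spread probably comes from both variable incorporation and protein yield, and none of these changes needs another session.

In ordinary E. coli, incorporation tends to rise steeply between roughly 40 and 80 mg/L arginine before leveling off. Your 60 mg/L sits on that slope, where small errors in weighing 6 mg can become large differences in signal. Make a filter-sterilized stock at 10 mg/mL free arginine (12 mg/mL of the hydrochloride), freeze it in 1 mL aliquots, and give each group one, for 100 mg/L. If the budget is fixed, use 60 mL cultures with 6 mg each, provided the yield still fills a tube.

Since the timetable fixes induction time, adjust the inoculum to suit it. Have a technician grow one starter in minimal medium and inoculate identical 500 mL flasks so they reach OD600 0.6 to 0.8 during class. Students record the OD, add label, and induce 30 minutes later with the same IPTG concentration. Keep your usual temperature and fix the harvest time, with staff freezing the pellets if necessary.

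For purification, specify the lysis procedure, resin volume (1 mL is usually ample) and wash volumes. Have students collect 0.5 mL fractions and pool only the strongest, using a Bradford spot test. After a quick desalting column into one shared NMR buffer, they measure A280 and dilute to a common concentration and volume. Desalting also removes imidazole and evens out salt, which affects sensitivity. Choose a target that most of this year's groups reached, and keep a staff sample for anyone who falls short.

Rehearse the protocol once, using that sample to set a standard acquisition with a narrow carbon window around the arginine signals. The dose threshold may not hold for your strain or a long induction, so compare 60, 100 and 150 mg/L by intact MS in that rehearsal and adopt the lowest dose on the plateau. A sample with a third of the signal needs nine times as long, so rescuing the weakest preparations saves the most time. Ask students to report peak height divided by concentration: if that still varies much, check incorporation by intact MS. If the afternoon still overruns, record one spectrum live and queue the rest overnight, if you have a sample changer.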